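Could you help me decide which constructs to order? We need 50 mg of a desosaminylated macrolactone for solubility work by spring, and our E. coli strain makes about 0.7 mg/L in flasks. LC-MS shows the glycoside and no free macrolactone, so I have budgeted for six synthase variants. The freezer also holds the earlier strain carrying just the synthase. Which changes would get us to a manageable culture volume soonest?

Before ordering anything, grow that earlier strain beside your producer and calculate R = (glycoside + leftover aglycone) / (aglycone from the synthase-only strain), all in molar units. Calibrate each compound separately and check its extraction recovery. Installing sugar genes can collapse polyketide output while everything still gets glycosylated, so your clean trace does not show that sugar supply is adequate.

If R is far below one, spend the budget on inactivating rmlC, wecDE and vioAB, where present. They divert TDP-4-keto-6-deoxy-D-glucose from desosamine. Keep rmlA and rmlB, which make it. A tenfold gain is plausible and would shrink your roughly 70 litres to seven, before purification losses. Thioesterase or docking changes offer perhaps 1.5-fold each.

Run extra tenfold and hundredfold sample dilutions to stay on scale. Then try additional sugar gene copies in the deletion host, and the synthase variants last. Compare each strain with its parent in biological triplicate, choose by glycoside titre, and update R.

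The evidence is narrow and 1/R indicates only rough headroom, so measure the deletion strain before fixing your batch volume.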